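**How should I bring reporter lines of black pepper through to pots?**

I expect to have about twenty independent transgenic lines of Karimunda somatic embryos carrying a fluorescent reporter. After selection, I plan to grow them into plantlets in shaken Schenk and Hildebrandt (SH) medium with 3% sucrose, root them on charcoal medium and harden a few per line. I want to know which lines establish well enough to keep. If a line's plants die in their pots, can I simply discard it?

**Best answer:** You would be blaming lines for deaths that the protocol causes. Black pepper embryos converted in 3% sucrose form weak taproots, and about half the plantlets die in hardening even after charcoal rooting. With only a few plants per line, you could lose a perfectly good line by chance.

The change that counts is converting in 3% glucose. It gives greener, less glassy plantlets with thick, branching taproots, and nearly all survive direct potting. Transgenic plantlets also survive well by this route. Faster sugar uptake and effects on auxin transport are one possible explanation, but the procedure does not depend on that being right.

First, multiply each selected line on hormone-free SH with 1% sucrose, in darkness at 25°C. Do not switch sugars yet, because embryos barely multiply in 3% glucose.

Next, make hormone-free liquid SH with 30 g/L glucose in place of sucrose. Adjust it to pH 5.8 and autoclave at 121°C for 15 minutes. Keeping the lines separate, put about 50 mg of embryogenic mass, torpedo stage onward, into 50 mL in each 250 mL flask. Shake under 16-hour days and replace the medium after 15 days.

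On day 30, inspect the roots. Any poorly rooted stragglers can go first onto solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal. That step is workable, though its benefit for survival is unknown.

Everything else goes straight into 4 × 4 cm pots of 1:1 sand and potting soil. Cover the pots with moistened clear bags for 15 days, at 25 ± 2°C and 70% humidity, with 16-hour days at 400 μmol/m²/s.

Put all twenty lines through glucose conversion, and choose the ones to keep by reporter expression and growth in the hardened plants.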